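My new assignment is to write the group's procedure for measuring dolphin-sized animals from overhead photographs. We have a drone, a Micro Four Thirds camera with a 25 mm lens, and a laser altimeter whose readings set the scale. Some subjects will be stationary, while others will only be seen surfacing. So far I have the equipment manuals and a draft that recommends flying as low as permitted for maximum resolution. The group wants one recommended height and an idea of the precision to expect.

The altimeter reading multiplies every length, yet the draft considers only resolution. Length is pixel count × pixel pitch × height / focal length, so being 2% wrong in height makes me 2% wrong in length. The manual may promise 0.1 m, but tilt and faulty readings over water can make it 0.3–0.4 m in practice. On low flights, that outweighs pixel and posture errors for a straight animal.

My provisional recommendation is therefore 45 m. Lengths should be around two to three times as precise as from 16 m, with little change in mean accuracy. The evidence is sparse and height error is an inferred cause, so the procedure needs a local check.

First, I'll photograph floating objects of known length at several heights, making a new hover for each replicate. I'll calibrate the lens, smooth false readings out of the log, and apply a tilt correction if the altimeter is fixed to the airframe.

Second, I'll work out the mean and standard deviation of relative error at each height, and mark images repeatedly to get my marking error k in pixels.

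Third, I'll fit CV² = (s/H)² + (kpH/(fL))² + c². Here CV is relative standard deviation, H is height, p is pixel pitch in our recording mode, f is focal length and L is subject length, with all lengths in metres. Effective height error s and height-independent variation c must come from the fit. Borrowing s from the manual could nearly halve my chosen height.

Fourth, I'll set the height near √(Lfs/(kp)), staying within what is permitted and tested. Wider lenses, smaller subjects or better altimetry will bring it down.

Fifth, I'll use fresh flights to verify bias, spread and landmark visibility.

For surfacing animals I'll promise less, since arching and indistinct landmarks can leave several percent of scatter and climbing helps less clearly. I'll measure from blowhole to dorsal fin and convert to total length with a regression suited to our population, as a fixed ratio can be more biased.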